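How could an assay find plenty of something that is barely there? Microbiologists estimate dipicolinic acid by boiling spores and measuring the liquid's ultraviolet absorbance. Certain mutants have almost none, yet read high, because unknown material absorbs in its place. Choosing a wavelength, you see, doesn't choose a molecule, and a buffer blank says nothing about what else the sample contains.

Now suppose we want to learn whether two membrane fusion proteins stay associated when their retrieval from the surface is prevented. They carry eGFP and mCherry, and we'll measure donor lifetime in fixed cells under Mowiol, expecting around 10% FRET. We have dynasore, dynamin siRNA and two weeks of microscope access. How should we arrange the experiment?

Notice that one candidate treatment adds a foreign compound to the very specimen whose light we measure. Whatever shares a channel with the label will be mistaken for it. Our eGFP stands where dipicolinic acid stood, and the drug replaces the unknown absorber. We might report abundant complexes where few exist.

You couldn't deduce the particulars, so here they are. Dynasore fluoresces broadly. It can come through fixation, permeabilisation, borohydride and rinsing, fill the mountant, and bring apparent lifetime from about 2.0 down to 0.7 ns. That looks like 65% FRET. And whereas a spore preparation can be split to provide its own unboiled control, our treated donor-only cells have a different mixture of photons, so they can't reliably correct it.

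Spend your first session on cell-free, untransfected and donor-only wells, mounted after drug or vehicle. Inspect both channels raw. If the drug adds appreciable glow or shortens the donor's lifetime, use the siRNA. Then confirm that retrieval is blocked, and that acceptor anisotropy falls whenever lifetime does.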